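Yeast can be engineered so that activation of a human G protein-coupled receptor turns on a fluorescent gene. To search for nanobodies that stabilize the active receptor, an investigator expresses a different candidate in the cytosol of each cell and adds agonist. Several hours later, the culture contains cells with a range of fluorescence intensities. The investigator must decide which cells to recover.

Determine the sorting direction experimentally. Although these binders compete with G protein, they may also chaperone receptor to the surface. Unsaturated output changes roughly as surface gain multiplied by fractional signaling per receptor. Some pairs therefore inhibit, whereas others increase stimulated output twofold to over tenfold without changing baseline. Compare known binders with an irrelevant nanobody at zero and maximal agonist, then collect the tail they occupy. Lacking benchmarks, save both tails separately. Counter-sort bright cells for normal unstimulated output. Evidence for enhancement is narrow and its mechanism correlative, so check each construct and measure surface receptor.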